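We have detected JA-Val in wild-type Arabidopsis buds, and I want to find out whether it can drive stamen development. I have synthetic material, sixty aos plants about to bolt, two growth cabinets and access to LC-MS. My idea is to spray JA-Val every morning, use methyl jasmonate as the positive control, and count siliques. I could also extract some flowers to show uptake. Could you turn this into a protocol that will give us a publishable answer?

The usual approach is to compare a sprayed candidate with methyl jasmonate (MeJA), and its flaw is that it makes even the real hormone look inactive. MeJA restores fertility reliably, free jasmonic acid poorly, and JA-Ile hardly at all. Conjugates probably fail to reach anthers during the responsive period inside closed buds. Your extracts would not resolve this, because treated flowers can hold roughly normal JA-Ile levels and remain sterile.

1. Begin with a delivery pilot, which matters more than anything else here. Give at least six plants each 0.1% Tween-20 vehicle, 440 µM MeJA or 500 µM JA-Ile, sprayed daily for two weeks. Reserve one cabinet for MeJA. If MeJA fails, troubleshoot the plants and solutions.
2. Expect the JA-Ile group to stay sterile. In that case, try introducing it inside buds, or switch to COI1–JAZ binding with several JAZ proteins. These are reasonable but unvalidated alternatives. Dipping or doubling the dose is unlikely to help.
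3. When JA-Ile rescues reproducibly, apply JA-Val at the same dose, by the same route and on the same schedule, alongside all three controls.
4. Include aos gh3.10 jar1. Ordinary aos can rebuild JA-Ile from jasmonic acid released by JA-Val, whereas the triple mutant makes none detectably. Verify that by LC-MS, defining background with extraction blanks and untreated aos.
5. Report responding plants and siliques per plant, discounting stray siliques that do not recur.

If both conjugates fail, you have no verdict. If JA-Ile works and JA-Val does not, JA-Val is less active or less well delivered. Rescue confined to aos suggests conversion to JA-Ile. Rescue of the triple mutant is probably independent of JA-Ile, though another metabolite could be responsible, and MeJA itself can rescue that line weakly.

The evidence behind these expectations is limited, and your formulation may do better. The pilot will tell you.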